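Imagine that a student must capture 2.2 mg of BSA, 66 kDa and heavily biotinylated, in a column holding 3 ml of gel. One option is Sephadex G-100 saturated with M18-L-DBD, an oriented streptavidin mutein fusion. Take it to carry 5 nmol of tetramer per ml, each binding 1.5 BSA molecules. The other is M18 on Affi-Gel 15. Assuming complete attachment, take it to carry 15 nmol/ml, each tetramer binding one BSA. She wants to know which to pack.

Question 1. How much BSA can each column hold?

Answer. Capacity in mg/ml is ligand density × targets per ligand × target kDa ÷ 1,000. The fusion gives 5 × 1.5 × 66 ÷ 1,000, about 0.5 mg/ml, or 1.5 mg per column. Affi-Gel gives 15 × 1 × 66 ÷ 1,000, about 1 mg/ml, or 3 mg per column.

Question 2. Why does choosing the more efficient tetramer fail?

Answer. A 1.5-fold advantage per molecule cannot offset having a third as many molecules. The fusion resin is already saturated, so extra protein will not close the gap. These figures also do not show why the coupled tetramers seem less efficient. Random orientation and modified lysines remain possibilities.

Question 3. What should she prepare?

Answer. The fusion column would miss at least 0.7 mg, and she has no room for more gel. She should amine-couple 3 mg of M18 to 3 ml of Affi-Gel 15 and load her 2.2 mg, which is about three quarters of its capacity.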